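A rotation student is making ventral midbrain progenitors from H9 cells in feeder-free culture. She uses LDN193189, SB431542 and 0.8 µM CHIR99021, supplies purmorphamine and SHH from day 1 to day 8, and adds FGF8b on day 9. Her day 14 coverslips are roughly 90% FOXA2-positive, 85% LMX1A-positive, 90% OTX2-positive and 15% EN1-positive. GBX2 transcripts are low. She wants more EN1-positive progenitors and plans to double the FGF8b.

**Question 1. Which possible cause of low EN1 does her plan overlook, and why is it easy to miss?**

She may be removing purmorphamine too soon. Abundant FOXA2 invites the assumption that the cells' own SHH will take over, leaving EN1 to WNT and FGF8. However, FOXA2, LMX1A and OTX2 fill a culture before it has fully acquired midbrain identity. Longer purmorphamine exposure can make many more cells EN1-positive without moving those three percentages. Extra FGF8b by itself is unlikely to give robust EN1.

**Question 2. What experiment should she run, and how should she score it?**

She should split each of at least three independent differentiations into two arms. Both receive 2 µM purmorphamine from day 1, one until day 8 and the other until fixation. SHH, CHIR and FGF8b must be identical, and both arms must be fixed on day 14, because EN1 also rises with culture age.

Her score is the number of EN1/LMX1A double-positive cells divided by the number of nuclei. The better schedule is the one that consistently scores higher without losing FOXA2 or OTX2. She cannot substitute qPCR, since transcripts may rise within cells that were already positive. With the duration settled, she can separately test a day 16 harvest and an increase to 7 µM CHIR from day 11.

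**Question 3. If continuous exposure wins, what remains to be checked?**

Anterior hindbrain also expresses EN1, so she must confirm that the positive cells carry OTX2 and that GBX2 and KROX20 are low. She should then mature some cells and look for EN1 and FOXA2 in TH-positive neurons. Support for the duration effect is narrow and its mechanism is untested, so she should repeat the test for any new line. A higher score would not establish that the cells make better grafts.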